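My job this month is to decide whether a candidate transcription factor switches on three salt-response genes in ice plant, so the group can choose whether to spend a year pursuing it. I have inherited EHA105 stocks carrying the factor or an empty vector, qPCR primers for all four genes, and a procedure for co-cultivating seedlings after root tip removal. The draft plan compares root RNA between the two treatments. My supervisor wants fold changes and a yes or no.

I should measure the targets in cotyledons, after confirming that the factor is expressed there. EHA105 gives transient expression mainly in that organ, while roots show none by GUS staining. Removing the tip raises the transformation rate without making the root the expressing tissue. Under the draft plan, I could get fold changes near one simply because the factor was absent, and we would drop a good candidate. Whole seedlings would probably dilute any response.

1. I will induce the bacteria in acidic AB-MES with 200 µM acetosyringone and infect three-day-old seedlings with their tips removed. Week-old seedlings transform poorly. Both treatments get two days of co-cultivation and one of recovery.

2. I will give a parallel batch intron-containing GUS, using the same strain and promoter, and stain it whole. The organ pattern rests on thin evidence, so I want to see it myself.

3. I will weigh spare cotyledon pairs and set n = target mass / mass per pair, below column capacity. About three quarters of the seedlings should contribute expressing cotyledons, though my own staining counts will replace that estimate.

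4. I will cut, blot and immediately freeze cotyledons from at least three independent pools per treatment, excluding hypocotyls and roots.

5. I will test for the introduced transcript first, alongside a plant reference, no-RT reactions and a plasmid control. If the cDNA yields only the reference, I will check the stain before doubting the construct.

6. Only then will I normalise each target to the reference and compare it with empty-vector cotyledons.

Even a positive cotyledon may contain few expressing cells, so a weak response will not rule the factor out. My answer will also apply only to cotyledons. If the group needs roots, I will try A. rhizogenes A4 or A8196, confirm expression by staining and harvest early.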